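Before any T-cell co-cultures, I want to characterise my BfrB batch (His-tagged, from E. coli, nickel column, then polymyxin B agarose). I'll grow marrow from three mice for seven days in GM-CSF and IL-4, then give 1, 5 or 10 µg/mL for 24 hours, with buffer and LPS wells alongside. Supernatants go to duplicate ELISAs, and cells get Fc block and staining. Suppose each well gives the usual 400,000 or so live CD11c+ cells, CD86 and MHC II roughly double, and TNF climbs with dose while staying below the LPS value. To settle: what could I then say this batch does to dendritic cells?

Toxicity could mislead, because dying cells release activating signals and selective loss of immature cells enriches for bright ones. Doubling CD86 and MHC II through selection alone, however, would require losing at least half the population. The usual 400,000 live CD11c+ cells per well argue against that, and rising TNF supports an active response.

The purification materials also have activities of their own. Leached nickel can stimulate human TLR4, but the mouse receptor lacks the histidines responsible. Residual imidazole and shed polymyxin should be too dilute in the wells to matter much. Plastic and pipetting can mature these cells, but the buffer wells share both, and Fc block limits nonspecific staining.

Bacterial carryover is more plausible. Polymyxin agarose can miss protein-bound LPS and does not reliably remove lipoproteins. At 10 µg/mL protein, just 0.01% LPS by mass gives 1 ng/mL, enough to contribute substantially, and TNF below the LPS control does not exclude it. This limits attribution to BfrB itself, but the question concerns the batch, which includes anything co-purified.

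The results would therefore support saying that this batch activates mouse marrow-derived dendritic cell cultures within 24 hours, inducing phenotypic maturation (roughly doubled CD86 and MHC II) and dose-dependent TNF below that of the LPS dose tested, without evident cell loss. That is a sound basis for the co-cultures. Crediting the protein itself would additionally need an endotoxin measurement and controls such as a protease-digested sample.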